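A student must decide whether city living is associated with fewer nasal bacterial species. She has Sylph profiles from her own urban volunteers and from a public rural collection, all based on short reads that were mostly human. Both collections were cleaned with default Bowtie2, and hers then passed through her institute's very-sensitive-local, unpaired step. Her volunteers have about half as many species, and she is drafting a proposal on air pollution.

**Does the gap justify her proposal?**

It doesn't yet. Her extra host-removal pass alone can erase roughly two-thirds of detected species, even from cleaned reads.

**Would stable composition or a reassuring viral simulation clear the filter?**

No. Rare species carry little abundance, and viral retention doesn't measure bacterial detection.

**What should she do first?**

She should process both collections under both settings, profile identically, and calculate 1 − (sensitive count / default count) per sample. Neither count is known to be true, so the urban deficit should hold under each filter before she pursues it.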